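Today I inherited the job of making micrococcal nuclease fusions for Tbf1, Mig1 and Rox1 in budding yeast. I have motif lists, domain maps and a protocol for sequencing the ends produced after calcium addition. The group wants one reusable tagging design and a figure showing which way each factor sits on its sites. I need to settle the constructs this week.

I am tempted by eight linker residues, but that might sharpen nothing and could kill cutting, probably if the tagged end is remote from DNA. I'll use about 33, counting an intervening 3×FLAG. The evidence is slim, so any short version gets a long partner for comparison.

To get direction, I'll tag each protein's DNA-proximal end and consider swapping ends if cuts are symmetric.

My site calls will come from roughly 30 seconds of digestion, with orientation read at strong motifs. Late peaks lacking good motifs must pass a separate binding assay.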